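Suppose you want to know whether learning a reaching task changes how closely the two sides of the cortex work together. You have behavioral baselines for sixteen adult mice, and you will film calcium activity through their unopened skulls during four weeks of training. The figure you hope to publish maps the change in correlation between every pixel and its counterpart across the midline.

That figure depends on your glue. Cyanoacrylate and methacrylate harden by themselves, often locking in blind patches, and each patch erases correlations on both sides. So put the optical adhesive NOA61 under a coverslip. It stays liquid while you chase out every bubble under magnification. Only then do you shield the eyes and cure it with ultraviolet light. Leave the bone untreated, since EDTA brings no measurable gain and urea with detergent usually clouds within weeks. Not every laboratory sees the advantage, so photograph pilot windows weekly before committing your cohort.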